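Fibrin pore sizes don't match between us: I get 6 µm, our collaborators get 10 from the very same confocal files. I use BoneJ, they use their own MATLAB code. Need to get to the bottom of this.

My best bet is that you are measuring different things under the same name. BoneJ gives each pore voxel the diameter of the largest sphere that contains it and fits between the fibres, then averages by volume. Their code may use 2D areas, chord lengths or fitted bubbles, which can easily explain 6 versus 10 µm.

The quickest test is to swap binary masks for one stack and run both through both programs. If the number follows the mask, segmentation is responsible. If it follows the program, look at definition or calibration.

These are the causes, likeliest first:

1. The definitions differ. Ask whether they work in 2D or 3D, report radius or diameter, weight by number or volume, and exclude edge pores. Single slices tend to give larger gaps because they miss fibres just above and below. Agree on one definition.
2. The thresholds differ. Losing faint fibres merges pores, while retained speckle subdivides them and pulls BoneJ's result down sharply. Overlay both masks on the raw images, then share one filtering and thresholding recipe.
3. The voxel dimensions are mishandled. BoneJ's Thickness assumes cubic voxels, so a coarse z step can make your pores read small. Resample to cubic voxels before thresholding, and check both Image > Properties and any hardcoded MATLAB pixel size against the metadata. An identical ratio across all files suggests a scale error.
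4. You are measuring different phases. With fibres as foreground, you want spacing (Tb.Sp), not thickness (Tb.Th). The output map should fill the gaps.

If it remains unclear, give both programs a synthetic stack containing spherical holes 10 µm across, then a grid of rods with known spacing. The spheres expose scale errors, and the rods expose differences in definition.

For publication, I'd use 3D local thickness from one shared pipeline and state the voxel size and threshold. If both methods rank your gels alike, your comparisons probably stand.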